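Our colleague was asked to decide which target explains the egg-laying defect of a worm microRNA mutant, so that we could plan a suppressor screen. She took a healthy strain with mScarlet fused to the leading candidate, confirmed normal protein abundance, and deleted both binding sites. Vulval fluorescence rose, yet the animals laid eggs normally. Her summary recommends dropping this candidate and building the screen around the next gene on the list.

The candidate should stay until the deletion has been tested without mScarlet. A slightly weakened fusion can support normal development and give a normal blot, yet fail to reach a harmful activity when overexpressed. Her result could therefore send the screen after the wrong gene. I recommend the following work.

1. Inject untagged animals to make the identical deletion. This matters most, and crossing cannot practically separate the existing edit from its neighboring tag. Keep both parents.
2. Make each single deletion in both backgrounds too, since the sites may be redundant. Preserve the remaining UTR, which may contain positive elements.
3. Quantify expression in tagged animals as (mutant fluorescence − background) / (parent fluorescence − background), using the same cells and stage. Check by RT-qPCR that mRNA changes similarly in the untagged series.
4. Pilot several temperatures, then count retained eggs in age-matched adults of all lines. Judge the candidate by the untagged counts. Milder defects in tagged animals despite similar derepression would implicate the tag.
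5. Measure a direct target of the candidate protein in both parents to test the fusion's activity.
6. Before dismissing either site, remove a parallel repressor and compare the combination against that mutant alone. Maintain lethal combinations with a rescuing array, and score offspring that lose it.

A severe combination that affects both backgrounds equally would not clear the tag, because enough excess can push even a weakened protein past the threshold. Agreement for a moderate allele is the useful test. Evidence for this kind of masking comes from one protein and one tag, so we cannot assume it is happening here, or that moving the tag would cure it.

If the untagged deletion impairs egg laying, the candidate remains a sound basis for the screen. If it does not, derepressing this gene alone is insufficient under our conditions, and examining the next candidate is reasonable.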